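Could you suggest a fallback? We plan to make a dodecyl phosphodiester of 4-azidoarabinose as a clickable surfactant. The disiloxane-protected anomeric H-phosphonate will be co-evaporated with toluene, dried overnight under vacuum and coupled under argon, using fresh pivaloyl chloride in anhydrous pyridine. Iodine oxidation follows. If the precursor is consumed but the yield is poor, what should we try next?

Most people would suspect moisture, but your drying and inert atmosphere make that unlikely. I would turn to the component that is most plentiful and never gets varied. Abundance can turn a slight chemical tendency into the dominant one. Iodixanol, for instance, is mixed into collagen purely for its optical properties, yet it blocks fibril assembly and keeps the gel liquid.

Your unexamined component is pyridine. Besides acting as solvent and base, it can attack the anomeric carbon and release the activated phosphorus group, making an N-glycosyl pyridinium salt in quantity. Further drying would only cost you more precursor.

Change to 2,6-lutidine, where methyl groups flank the nitrogen and impede this substitution. For each 0.1 mmol, take 1–2.4 mL, add five equivalents of dodecanol, and then 4.5 of pivaloyl chloride. Give it roughly a day at room temperature, judging the endpoint by ³¹P NMR. Make up the iodine in 50:1 lutidine/water as well, since either step could be responsible, and oxidise for an hour at 0 °C. Count about 40% as a normal yield.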